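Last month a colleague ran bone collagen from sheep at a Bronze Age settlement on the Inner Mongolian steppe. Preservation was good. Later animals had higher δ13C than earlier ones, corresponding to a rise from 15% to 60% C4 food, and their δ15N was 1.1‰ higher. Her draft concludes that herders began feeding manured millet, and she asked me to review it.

The usual reading credits the whole nitrogen rise to manure, overlooking that wild C4 herbs can naturally exceed neighbouring C3 herbs in δ15N. The gap is about 2.3‰ in semi-arid northern China, or roughly 1–5‰ depending on species. She should first subtract that gap multiplied by the change in C4 fraction: 2.3 × 0.45 ≈ 1.0‰. The remaining 0.1‰ is within uncertainty, so wild grazing suffices, although millet remains possible. Because evidence for the gap is mixed, she should also try zero and negative values and check local unmanured plants.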